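Detecting a DNA sequence without amplification requires the enzyme Cas12a to find it among a mass of other DNA. Partial matches delay the search, probably by detaining the enzyme, so a guide chosen in clean buffer may disappoint in a real sample.

Test strips can supply their own interference. When the labelling and capturing antibodies recognise the same site, the label probably occupies it first, and more label can give a fainter line. Both assays appear to lose a limited binding partner to another occupant.

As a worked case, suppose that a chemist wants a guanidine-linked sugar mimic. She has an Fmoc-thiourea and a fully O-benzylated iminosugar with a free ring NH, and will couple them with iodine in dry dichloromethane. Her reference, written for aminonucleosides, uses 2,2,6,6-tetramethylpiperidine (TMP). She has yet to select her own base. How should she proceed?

The limited partner is now the carbodiimide, and the iminosugar stands for the true target or capturing antibody. TMP would bring in a second secondary amine and could divert her material. A sample's background DNA is hard to avoid, but a base can be chosen.

Steric bulk doesn't keep TMP from competing with a morpholino NH, where its adducts form the major side products. N-Ethylmorpholine, being tertiary, makes no stable adduct, and in large excess it increases that yield without cleaving Fmoc. She should pilot it with her iminosugar at 5, 10 and 20 equivalents, adding the thiourea last, verify the product by mass, and scale up where the yield plateaus.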